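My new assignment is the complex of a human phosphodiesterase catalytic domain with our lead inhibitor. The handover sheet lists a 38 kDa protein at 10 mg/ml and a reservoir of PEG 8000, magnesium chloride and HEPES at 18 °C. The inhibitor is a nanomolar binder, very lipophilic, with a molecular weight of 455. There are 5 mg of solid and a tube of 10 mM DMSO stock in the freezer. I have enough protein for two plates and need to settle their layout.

I will start from what the drop has to hold. Adding 0.2 µl of stock to 2 µl gives 10 mM × 0.2/2.2, or about 0.9 mM inhibitor, in only 9% DMSO. Dissolving in the neat solvent is no promise of staying dissolved there among the PEG and salt. If I use only the freezer stock, I could fill both plates with precipitate and grow nothing. Half the drops should therefore use a vehicle containing surfactant, whose micelles probably go on holding the compound after dilution.

First, I will make that vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 100 µl water and 5 µl of 1 M Tris-HCl pH 8.0.

Second, I will weigh out solid for a 10 mM solution. Dividing 100,000 by 455 gives about 220 µl of vehicle for each milligram.

Third, I will dispense 1 µl protein and 1 µl reservoir, followed by 0.2 µl of one stock or the other in neighboring rows. Everything equilibrates against the handover condition at 18 °C. The enzyme starts near 0.12 mM, so inhibitor is in seven- to eightfold excess on paper, though some may be tied up in micelles.

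Fourth, I will reserve control wells for each solvent. Where buffer replaces enzyme, precipitate means the compound is probably coming out. Where blank solvent replaces stock, it suggests the enzyme is unhappy with that solvent or the reservoir.

Should the DMSO rows fill with solid, I will pursue the other vehicle before lowering the concentration, because I need the site occupied. Should they produce bound crystals, DMSO stays. Experience with the Cremophor mixture is very limited and its proportions may not suit this enzyme.

Finally, whichever row yields crystals, I will report a complex only after seeing the inhibitor in omit density.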